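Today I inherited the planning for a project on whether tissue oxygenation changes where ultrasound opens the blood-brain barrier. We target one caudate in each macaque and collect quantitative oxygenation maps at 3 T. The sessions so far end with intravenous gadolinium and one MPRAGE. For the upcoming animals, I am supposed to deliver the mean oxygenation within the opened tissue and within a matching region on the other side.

Those means depend on my mask. With MPRAGE, I could overlook dim patches that merge with neighboring tissue. FLASH would reduce that background contrast but leave blood bright, and accidentally including veins would bias an oxygenation measurement.

I need the blood dark, so I will end sessions with T1-SPACE, the T1-weighted 3D turbo spin echo with variable flip angles. Its echo train attenuates flowing blood and leaves escaped gadolinium visible.

Oxygenation maps and MPRAGE will come first. Then I will give 0.1 mmol/kg and run SPACE at TR 700 ms, TE roughly 6.4 ms and 0.5 mm isotropic resolution, holding injection and scan timing constant. After registration, I will draw enhancement down the beam, following any into the putamen. I will check that big vessels are suppressed and the other hemisphere lacks such foci, then exclude slow veins and choroid plexus using orthogonal views. Only then will I mirror the mask and extract both means.

Support is thin and other groups' findings conflict, so my initial sessions will include post-contrast gradient echo for comparison, in alternating order.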